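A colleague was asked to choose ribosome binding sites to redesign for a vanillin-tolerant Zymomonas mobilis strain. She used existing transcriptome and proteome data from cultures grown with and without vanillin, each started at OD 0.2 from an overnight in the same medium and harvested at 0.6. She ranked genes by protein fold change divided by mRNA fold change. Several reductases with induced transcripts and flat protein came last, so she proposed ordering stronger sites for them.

Most people would start with that ranking, but after only 1.6 doublings it may select genes that translate perfectly well. Stable proteins from the inoculum are still present. The plain overnight could have induced these reductases as fermentation products accumulated, ending with more enzyme than the treated overnight, which may have removed its vanillin. That stock would inflate the control and hide real induction. Using the same medium throughout offers no protection, and neither does filtering out known stationary-phase genes.

Hold the order and measure each candidate in both overnights, relative to steadily growing untreated cells. Call the treated level T and the control level C. With inherited fraction f = 0.2/0.6 and a constant mRNA ratio r, ordinary translation predicts a protein ratio of [fT + (1 − f)r]/[fC + (1 − f)], which here simplifies to (T + 2r)/(C + 2).

Set aside candidates that match this prediction. Since carryover is still only a hypothesis, remeasure after about eight doublings of uninterrupted exponential growth. Consider redesign for proteins that still lag, after checking that they are not rapidly degraded.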